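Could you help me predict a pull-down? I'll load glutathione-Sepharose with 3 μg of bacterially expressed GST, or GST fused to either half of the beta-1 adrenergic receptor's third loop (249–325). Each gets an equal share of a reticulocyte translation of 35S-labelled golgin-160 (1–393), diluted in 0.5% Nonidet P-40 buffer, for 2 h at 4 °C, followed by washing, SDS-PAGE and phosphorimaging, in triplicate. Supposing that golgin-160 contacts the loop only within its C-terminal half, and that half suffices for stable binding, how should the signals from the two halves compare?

I first ask what a GST pull-down relies on. It was built around soluble proteins and peptides whose binding surfaces survive removal from their usual setting. This loop normally faces the cytosol and is largely flexible, and residues 249–325 include little of the membrane-spanning helices. The golgin head is also cytoplasmic, so reticulocyte translation suits it. Splitting the loop could destroy a site spanning the junction, but your supposition that the C-terminal half suffices excludes that.

Next I wonder whether a lysate protein could bridge the partners. That is possible in a crude translation, and this experiment alone wouldn't prove direct contact. To change the comparison, though, a bridge would have to recruit substantial golgin-160 to the N-terminal half and survive dilution and detergent washes. Nothing here suggests one, and bridging to the C-terminal half would leave the ranking unchanged.

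Could unequal bait matter? Both fusions are mostly GST, so 3 μg gives nearly equal molar amounts, roughly 100 pmol, far above the trace of labelled prey. Modest differences in loading or clipping would not erase the contrast.

I therefore expect a clear golgin-160 (1–393) band with the C-terminal half, while the N-terminal half gives a signal at or near that of GST alone. After subtracting GST background, essentially all the specific binding should belong to the C-terminal half. The exact fold difference will depend on affinity and washing.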